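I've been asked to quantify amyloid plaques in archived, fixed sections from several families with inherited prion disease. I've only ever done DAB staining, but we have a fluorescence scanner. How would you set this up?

I'd scan thioflavin S and run your familiar DAB for PrP on the adjacent section. The dye measures amyloid, while the antibody confirms its identity and shows diffuse deposits too.

First, agree handling and scanner use with your biosafety officer, because fixed prion tissue remains infectious. Find out which blocks were decontaminated with formic acid, which can weaken or abolish amyloid staining and create false differences between families. If treatment varied, analyse those groups separately. If treated blocks stain poorly, count morphologically defined plaques by DAB and report them as PrP plaques. Don't skip required decontamination to save signal.

On dewaxed sections of equal thickness, try 0.05% thioflavin S in 50% ethanol for eight minutes, then differentiate in 80% ethanol, rinse and mount in aqueous medium. Pilot with a known positive, a negative brain and an unstained section to reveal lipofuscin.

Oligothiophenes such as hFTAA fade more slowly (about 3 µM in PBS for 30 minutes, excitation 450 to 490 nm, emission 540 to 600 nm). However, its relatives pFTAA and HS-84 can leave PrP cores dark in F198S cerebellum and light up a rim, probably amyloid beta, so you could measure the wrong protein. Keep thioflavin S for F198S, and use an oligothiophene only if it labels the same cores as thioflavin S on adjacent sections for each mutation and region.

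For DAB, use your prion unit's validated retrieval, usually heat plus formic acid. The antibody 3F4 is a good start, whereas N- and C-terminal antibodies can miss the truncated PrP in Gerstmann-Sträussler-Scheinker plaque cores. Add an amyloid beta stain in every case and exclude the rims and Alzheimer plaques it reveals, since both dye types label them.

Scan at 20x with fixed, unsaturated exposures and a control in each batch. In QuPath, outline matching regions of cerebellum and cortex blind to family, then apply one threshold or classifier. Report percentage core area, plaques per square millimetre and core size, summarised per person and region.

Get each case's mutation, codon 129 genotype and disease duration early. P102L typically produces plentiful plaques, whereas E200K and D178N usually produce few or none, so a blank thioflavin S section may be a real result.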